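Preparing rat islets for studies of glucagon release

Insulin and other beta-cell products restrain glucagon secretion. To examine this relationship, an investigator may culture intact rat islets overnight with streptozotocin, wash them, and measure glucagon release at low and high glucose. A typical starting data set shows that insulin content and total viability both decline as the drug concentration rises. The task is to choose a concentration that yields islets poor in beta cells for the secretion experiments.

Choose by measuring survival in both populations. Uptake through GLUT2 does not guarantee selectivity: in mouse islets, roughly 1 mM for 16 hours is selective, whereas 1.5 mM kills almost everything. Those thinly supported values cannot set rat doses, so titrate locally. Pool dispersed islets with their medium, apply a fixable viability dye, stain for insulin, and run flow cytometry. Divide each population's living share of all cells, including dead ones, by its share in vehicle. Accept a concentration that lowers the beta-cell ratio while leaving the non-beta ratio near one.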